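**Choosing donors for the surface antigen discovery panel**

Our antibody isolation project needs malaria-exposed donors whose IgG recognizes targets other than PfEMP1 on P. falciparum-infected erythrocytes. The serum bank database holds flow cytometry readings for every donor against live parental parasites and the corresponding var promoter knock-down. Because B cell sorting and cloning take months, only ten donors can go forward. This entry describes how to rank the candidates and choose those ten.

Do not rank on the stored knock-down readings. Something like half of that binding may be to residual PfEMP1, so a donor with abundant PfEMP1 antibodies could top the list. Retest candidates first.

1. **Choose the reference cells.** Use an untreated, matched SBP1 knockout when available, because it does not deliver PfEMP1 to the surface. Otherwise use knock-down cells stripped with low-dose trypsin. This choice matters most to the ranking.
2. **Establish the dose.** Compare 0, 5 and 10 µg/mL on several reactive sera, seeking a common plateau for both lines. PfEMP1 is normally removed by 10 µg/mL. RIFINs are said to resist that amount but are cleaved at 1 mg/mL, so overdigestion would hide the donors we want.
3. **Check what survives.** Run Western blots for RIFIN and STEVOR, with a high-dose lane to demonstrate cleavage and an intracellular protein to demonstrate intact cells. Local checks matter because the evidence is slim and residual PfEMP1 has been inferred only indirectly.
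4. **Prepare four suspensions.** Hold stage-matched pigmented trophozoite cultures of each line for 15 minutes at 37 °C in PBS, with and without TPCK-treated trypsin at the chosen dose. Add inhibitor and wash so that digestion stops before serum is added.
5. **Stain in one session.** Use candidate and malaria-naive sera at 1:10 so that all signals are comparable.
6. **Remove background.** Subtract uninfected from infected geometric means. Require a mock parental signal above the naive mean plus three standard deviations, since weak signals give unstable ratios. Then subtract each suspension's naive mean.
7. **Rank on T, the reference cell signal.** With P as mock parental, also record T/P, the share directed at other antigens. With K as mock knock-down, (K − T)/P estimates the share that the database would have misassigned.
8. **Take the top ten without naming their targets.** T pools all remaining antigens, and both kinds of reference cell may lack some of interest. Do not use digestion with resistant PfEMP1, such as certain VAR2CSA types, because it would remain in T.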